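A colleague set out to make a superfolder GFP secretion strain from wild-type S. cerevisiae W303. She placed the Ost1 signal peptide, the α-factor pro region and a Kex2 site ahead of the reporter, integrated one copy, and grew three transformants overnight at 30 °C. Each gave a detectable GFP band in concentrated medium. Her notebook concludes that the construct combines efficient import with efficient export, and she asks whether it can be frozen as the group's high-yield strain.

The bands establish secretion, but a shorter construct will probably do better. Her reasoning assumes that the two elements add their benefits. With superfolder GFP, the pro region mainly assists entry into the endoplasmic reticulum (ER) behind the posttranslational α-factor signal peptide. Ost1 works during translation and needs no such assistance. Quicker ER export adds no yield, probably because bulk flow is enough, and the hybrid suffers more diversion to the vacuole by Vps10. The penalty might be about threefold, although that is inferred and the reason for the extra susceptibility is unknown.

The essential revision is to attach mature GFP directly to Ost1, with the signal peptidase site intact and no pro region, Kex2 site or spacer. This also eliminates incomplete Kex2 and Ste13 processing.

She should then immunoblot medium and cells from single-copy integrants of both designs, loading equal culture equivalents. Product size or mass spectrometry will show whether cleavage is correct.

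Before adding anything further, she should image the cells. A cytosolic glow means translocation failed, while signal within FM 4-64-stained vacuoles means diversion. A visible ER pool is no reason to restore the pro region, since the better secretor can have one.

If vacuolar signal persists and the strain may be edited, she can remove Vps10 domain 1, which largely spares hydrolase sorting, and confirm that carboxypeptidase Y stays inside. An F-fold rise in secretion implies that about 1 − 1/F of the secretable product was being lost, provided synthesis is unchanged.

Findings from other groups are mixed, and very high expression might favor the pro region, so her own blots at the intended expression level should decide what gets frozen. In Pichia pastoris, her hybrid would be a good choice. For another protein, even mRuby2, she should rank Ost1 alone, the hybrid and the complete α-factor leader afresh on both amount and processing.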